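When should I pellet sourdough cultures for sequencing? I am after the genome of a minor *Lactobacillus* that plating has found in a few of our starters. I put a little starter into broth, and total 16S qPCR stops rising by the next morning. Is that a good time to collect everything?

Let the target's own curve decide. Total 16S follows the dominant bacteria, and a minor member may keep multiplying after they stop. Grow known-positive and known-negative starters separately, sampling at inoculation and at intervals well beyond the plateau. Run species-specific qPCR with equal DNA input, which tracks the target's share of what you would sequence. Plot the two groups apart, since numerous negatives can bury a rise, and collect when the positives peak clearly above the negatives. Your organism may or may not be late, and this will tell you.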